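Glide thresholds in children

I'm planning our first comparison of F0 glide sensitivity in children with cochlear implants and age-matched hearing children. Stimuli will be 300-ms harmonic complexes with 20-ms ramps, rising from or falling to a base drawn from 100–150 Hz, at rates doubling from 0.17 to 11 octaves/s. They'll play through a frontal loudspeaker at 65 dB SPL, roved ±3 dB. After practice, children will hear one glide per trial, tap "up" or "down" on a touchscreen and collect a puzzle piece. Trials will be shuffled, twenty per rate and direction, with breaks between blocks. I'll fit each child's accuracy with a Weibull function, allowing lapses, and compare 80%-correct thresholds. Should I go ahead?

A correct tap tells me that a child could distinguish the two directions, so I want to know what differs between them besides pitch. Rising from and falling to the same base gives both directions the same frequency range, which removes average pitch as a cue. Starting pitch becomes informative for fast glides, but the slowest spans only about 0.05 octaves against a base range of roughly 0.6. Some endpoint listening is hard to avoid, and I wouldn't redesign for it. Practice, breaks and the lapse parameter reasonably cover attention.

I also need to ask what could cause a systematically wrong tap. Making average pitch useless does not stop a child from using it, and with only one sound to judge, "high" is easily taken for "up". The rove would then push answers around from trial to trial. Worse, faster glides extend further above the base, with the steepest falls starting at about 1,000 to 1,500 Hz. Those could draw "up" responses simply because they sound high.

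If so, falls would stop improving with rate, and the pooled curve could flatten near 80%, where a small bias moves the threshold a long way. That risk is greatest for implanted children, who are likely to need steep glides. A lapse parameter would merely record it as inattention.

I would switch to odd-one-out. Draw one base per trial, play a reference, then play a copy and its reversal in random order over exactly the same range, and ask which differed. No interval is higher overall, and no direction label is needed. I would also lower the criterion to about 65% correct, since children may plateau well short of perfect.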